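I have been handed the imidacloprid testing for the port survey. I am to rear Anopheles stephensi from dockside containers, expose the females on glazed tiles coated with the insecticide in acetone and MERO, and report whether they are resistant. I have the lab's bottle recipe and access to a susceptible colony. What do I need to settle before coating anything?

Ordinarily I would scale the bottle dose by area, but imidacloprid with MERO is less potent against these mosquitoes on tiles, so I could report susceptible survivors as resistant. I need the colony's tile curve first. I will hold MERO at 2000 ppm, spread doses over several orders of magnitude up to 500 mg/m², and include bare, acetone-only and MERO-only tiles. After 30-minute exposures, I will fit the 24-hour mortality. My first provisional dose for the dockside females will be twice that curve's LC99.9.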